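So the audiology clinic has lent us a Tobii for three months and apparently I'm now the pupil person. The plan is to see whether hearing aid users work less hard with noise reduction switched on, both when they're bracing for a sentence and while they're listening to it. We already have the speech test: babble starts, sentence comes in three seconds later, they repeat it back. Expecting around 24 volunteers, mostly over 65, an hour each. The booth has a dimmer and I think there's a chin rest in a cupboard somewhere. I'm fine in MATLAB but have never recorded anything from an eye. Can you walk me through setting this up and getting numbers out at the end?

Compare noise reduction on and off within each person, with separate windows for bracing and listening.

1. Record pupils through the Tobii Pro SDK for MATLAB, checking that your model exports diameter. Log audio onsets on the same clock.
2. Use the chin rest at about 65 cm, with a fixation cross on constant grey. Set the dimmer so pupils sit midway between their dim and bright sizes, then leave it.
3. Have the audiologist create two programs differing only in noise reduction. Find each person's signal-to-noise ratio for about 70% correct with it off, and use that throughout.
4. After practice, run four counterbalanced blocks of 15 sentences. Record one second of quiet, three of babble, the sentence, and three more of babble before prompting repetition. Allow five seconds for recovery.
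5. Interpolate blinks from 50 ms before to 150 ms after, low-pass at 4 Hz, and reject trials over 30% missing.
6. For bracing, use polyfit to get the slope of each person's average trace per program, from about 700 ms before sentence onset to 300 ms after. The pupil lags, so mean size can miss last-moment preparation. As a secondary measure, subtract the quiet baseline from the last pre-sentence second.
7. For listening, subtract that pre-sentence second from the mean between sentence onset and the prompt. Compare programs with paired tests, and plot both against the quiet baseline, since greater bracing can shrink the listening response or spill into it.

Pilot on two older volunteers wearing their glasses. Noise reduction can take several seconds to engage, so if yours does, lengthen the babble lead-in. The slope window may need adjusting for older listeners in babble, so before comparing programs, fix its start where the grand average begins its final pre-sentence rise.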